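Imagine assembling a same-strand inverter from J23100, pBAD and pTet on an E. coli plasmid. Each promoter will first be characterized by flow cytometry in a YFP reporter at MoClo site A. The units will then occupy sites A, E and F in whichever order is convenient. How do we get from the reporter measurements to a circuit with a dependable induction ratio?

A reporter reading comes from a promoter together with its surroundings, including the four-base scar that assembly leaves just upstream. With everything downstream fixed, write:

blank-corrected signal = reference output × context factor.

Measuring at A alone defines that factor as one and says nothing about its value elsewhere. Changing the scar can shift it more than tenfold. J23100 is weakest behind E and pBAD behind F, while pTet hardly moves. DNA farther upstream can matter too. Altered RNA polymerase contact is likely, though cryptic binding sites or DNA structure could be responsible instead.

Whatever the cause, we can make a promoter's immediate surroundings travel with it. That suggests a spacer. But spacers designed to be neutral can agree in single reporters and still leave a circuit unreliable, so we choose them by measurement.

1. Fix a fluorescence target, such as a working construct's level or tenfold induction.
2. Pick a scar for screening. The promoter's worst will do, although it has no demonstrated advantage.
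3. Amplify the reporter by inverse PCR with two phosphorylated primers, each bearing 18 degenerate bases at its 5' end. Blunt ligation leaves 36 random bases between scar and promoter.
4. Screen about two 96-well plates per promoter by cytometry. For regulated promoters, supply the regulator and measure both induced and uninduced cells.
5. Retest and sequence clones that meet the target. Treat each spacer and promoter as one part, using different spacers for repeated promoters to avoid encouraging recombination.
6. Insulate every promoter, since even pTet's spacer improves the circuit.

Is success guaranteed? No. For this kind of inverter the method gives consistent function across gene orders, with induction ratios typically within twofold of the average. Whether every matching spacer insulates equally well remains open. The last step is therefore to assemble the circuit, measure both states, and accept it on that measurement.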